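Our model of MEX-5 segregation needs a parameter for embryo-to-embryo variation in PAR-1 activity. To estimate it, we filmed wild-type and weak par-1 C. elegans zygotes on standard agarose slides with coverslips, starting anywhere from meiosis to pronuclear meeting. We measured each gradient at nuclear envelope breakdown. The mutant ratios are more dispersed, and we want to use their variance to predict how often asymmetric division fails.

Each ratio equals an intrinsic value X plus a mounting disturbance D. Ignoring measurement error,

Var(ratio) = Var(X) + Var(D) + 2Cov(X, D).

Your model needs Var(X). Compression during polarity establishment can make D variable in weak mutants, and tolerant wild type cannot calibrate it away.

Therefore, minimize D by letting embryos polarize inside the mother. In both genotypes, fit only those whose maternal pronucleus had begun migrating before coverslipping. Exclude uncertain cases and those merely showing two pronuclei. Support comes from one allele, so compare early-mounted and late-mounted variances yourself.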